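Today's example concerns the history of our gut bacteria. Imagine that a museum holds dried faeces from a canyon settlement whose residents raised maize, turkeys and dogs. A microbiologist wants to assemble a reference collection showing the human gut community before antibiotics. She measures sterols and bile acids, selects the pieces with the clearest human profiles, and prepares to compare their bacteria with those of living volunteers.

Before comparing anything, she needs to check whose DNA each piece contains. Faeces can look human chemically yet be rich in dog DNA, so her supposedly lost human bacteria might be canine. She should shotgun sequence every selected interior, count dog and human reads, and verify ancient damage in both. There is no proven dividing line, so blanks, sediment and specimens of known origin provide the comparison. A piece enters her collection when lipids and authentic DNA agree on a human source. If dog DNA dominates, she sets it aside as possibly canine.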